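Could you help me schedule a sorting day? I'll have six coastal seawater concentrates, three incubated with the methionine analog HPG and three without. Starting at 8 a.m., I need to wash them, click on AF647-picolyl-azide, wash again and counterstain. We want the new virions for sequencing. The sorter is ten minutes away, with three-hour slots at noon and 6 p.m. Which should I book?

Your timetable hangs on how long it takes to make a barely detectable particle visible. Staining times are generally worked out on big targets with signal to spare. On very small ones, the same incomplete labeling can leave positives mixed in with the noise.

Noon would allow only the half-hour click used for cells. That sometimes works for virions, but you could spend the session looking at samples that overlap their controls, and collect too few particles to sequence.

Book 6 p.m., and build the day around a six-hour click with oxygen excluded and the azide at just 0.1 µM. This can give stronger signal with less background, and the DNA can still be amplified. Wash the samples and bubble your solutions with argon by 9:30. Add fresh cocktail to reach 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of aminoguanidine and ascorbate, along with the dye. Keep all six tubes sealed, nearly full and dark at room temperature until 3:30. Then wash, add SYBR Gold and hold at 4 °C, which puts your slot well inside the 12 hours allowed before sorting.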